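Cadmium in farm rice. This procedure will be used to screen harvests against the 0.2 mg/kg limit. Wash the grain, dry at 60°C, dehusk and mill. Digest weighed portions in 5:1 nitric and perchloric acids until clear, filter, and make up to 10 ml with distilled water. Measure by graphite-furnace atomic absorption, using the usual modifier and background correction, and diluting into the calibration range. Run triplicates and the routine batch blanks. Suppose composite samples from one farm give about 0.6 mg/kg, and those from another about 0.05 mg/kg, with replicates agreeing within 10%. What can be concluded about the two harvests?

Let's put the limit between our two results: 0.6 is three times 0.2, and 0.05 is a quarter of it. Close replicates show precision but cannot reveal a shared bias, so we ask how large a bias would reverse either decision.

Could contamination make the first farm look bad? We would need an extra 0.4 mg/kg. Cadmium from the acids or glassware at that level would be obvious in the blanks and would also lift the low samples. Washing and dehusking remove adhering soil, and background correction deals with nonspecific absorption.

Could we be missing cadmium from the second farm? We would have to lose three quarters of it. Milled rice is mostly starch, and a clear nitric-perchloric digest releases its cadmium well. Cadmium is not appreciably volatile at wet-digestion temperatures. Residual perchloric acid can suppress the furnace signal, but the modifier and dilution limit that. With an illustrative 0.5 g portion in 10 ml, we have 2.5 µg/L, comfortably measurable by graphite furnace. Roughly 10–20% bias is plausible, and a rice reference material would document it, but a fourfold error is not likely.

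Do the composites represent the harvests? Cadmium varies between fields, so individual lots may differ from the average, but properly collected composites suit a decision about each harvest as a whole.

We conclude that the first harvest, as sampled, exceeds the limit about threefold and should be withheld from food use pending any formal confirmation required. The second comfortably passes the cadmium screen.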